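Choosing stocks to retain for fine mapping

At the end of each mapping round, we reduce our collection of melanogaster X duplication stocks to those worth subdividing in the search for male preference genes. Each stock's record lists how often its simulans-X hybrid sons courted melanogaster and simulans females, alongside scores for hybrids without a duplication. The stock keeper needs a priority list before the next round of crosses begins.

1. Discard nothing for failing to court melanogaster, because a relevant segment may leave that rejection intact.
2. Retest each line, half with F1 hybrid females and half with simulans. F1s carry the melanogaster pheromone but deter males less, exposing partial shifts.
3. Prioritize lines that court F1s significantly more than simulans (Fisher's exact test, Holm correction). Avoid ranking against duplication-free males, because carriers generally court much less.
4. Repeat promising assays before subdividing, since this approach is lightly tested.
5. Label the remaining regions unresolved, because duplications conceal recessive alleles.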